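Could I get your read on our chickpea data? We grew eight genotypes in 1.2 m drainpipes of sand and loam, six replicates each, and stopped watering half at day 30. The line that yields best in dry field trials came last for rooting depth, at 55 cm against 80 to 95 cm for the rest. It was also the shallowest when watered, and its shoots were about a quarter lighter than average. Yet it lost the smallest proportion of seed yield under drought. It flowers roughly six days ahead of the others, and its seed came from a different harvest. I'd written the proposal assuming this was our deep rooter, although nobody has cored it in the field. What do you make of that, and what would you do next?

My best bet is drought escape plus lower water use. Earlier flowering fills seed sooner, and a smaller canopy stretches the supply. Being shallow when watered too suggests an inherently compact plant, although weaker seed could contribute, and pipes may misrepresent field rooting.

1. Plot yield loss against flowering date and shoot mass, and compare absolute yields, since small plants have less to lose.
2. Check seed weight and germination, then multiply all lines together.
3. Repeat with drought starting either on one date or at each line's flowering, weighing pipes twice weekly. An advantage that disappears at matched stages suggests escape, while more water left at podding suggests conservation.
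4. Core this line and two others to 120 cm in the field during podding. If it roots deeply there and your pipes were bare PVC, compare it with and without polyethylene sleeves. Bare PVC can leave wick-watered soybean small and shallow-rooted, though chickpea may differ.

I'd reframe the proposal around testing escape, conservation and rooting depth.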